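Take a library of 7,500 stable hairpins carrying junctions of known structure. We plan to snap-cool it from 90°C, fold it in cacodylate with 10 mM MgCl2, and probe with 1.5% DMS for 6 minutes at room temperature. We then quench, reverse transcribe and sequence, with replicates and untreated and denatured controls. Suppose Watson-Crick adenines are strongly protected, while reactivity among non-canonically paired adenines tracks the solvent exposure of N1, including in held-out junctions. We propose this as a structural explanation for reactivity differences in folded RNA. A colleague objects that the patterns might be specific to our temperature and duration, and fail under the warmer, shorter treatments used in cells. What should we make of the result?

I first want to know whether six minutes of treatment measures a rate or an exhausted reaction. DMS at 1.5% is nominally about 160 mM, far above the likely concentration of RNA nucleotides. Its hydrolysis takes tens of minutes or longer at room temperature, so much of it should remain, although the cacodylate must absorb roughly ten millimolar acid or somewhat more. Doses like this typically modify a few percent of each exposed adenine, well short of saturation. Saturation or widespread damage-driven unfolding would also flatten the differences, whereas I see strong Watson-Crick protection and graded reactivity that carries over to held-out junctions.

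Next I compare the treatment time with RNA motion. Base pairs and local junction contacts generally open and close in microseconds to milliseconds, while an exposed adenine would wait tens of minutes or more, on average, to be methylated. A one-minute treatment and a six-minute treatment therefore both sample essentially the same local equilibrium. Shortening the exposure should mostly scale the signal without reordering the sites.

Temperature is the more substantial part of the objection. Going from about 22°C to 37°C might speed the chemistry severalfold, but that is largely shared among adenines. It also favours opening: with a rough opening enthalpy of 10 kcal/mol, a rarely open state becomes about twice as common. A site that is open 1% of the time would still be well protected at 2%. Marginally stable junctions could rearrange, particularly at the lower free magnesium in cells, but their N1 exposure would then change too, which is consistent with the proposed mechanism.

I would accept the result as good evidence that N1 accessibility explains reactivity differences in these folded RNAs, including among non-canonical pairs. I expect the relationship to survive warmer, shorter treatments, although absolute reactivities and some individual junctions will shift. The colleague's point limits transferring the numerical calibration to cells, which would need checking under those conditions, but the structural explanation stands.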